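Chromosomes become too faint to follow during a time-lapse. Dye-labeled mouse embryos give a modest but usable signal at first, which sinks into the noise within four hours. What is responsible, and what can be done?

The likeliest cause is dye leaving the embryos if you wash before imaging, or photobleaching if the dye stays in the medium. To separate them, run two identically stained groups in the same chamber, imaging one normally and the other only at the start and at four hours. If both fade, you are losing dye. If only the time-lapse group fades, it is the light.

1. Dye is washing out or being pumped out. Most live DNA dyes bind reversibly, so keep dye in the imaging medium, typically 1:1000 to 1:2000 for SPY-DNA or 250 to 500 nM for SiR-DNA, after preloading for two hours. If it still fades, try 10 µM verapamil to inhibit efflux, checking that division timing is unchanged.

2. The dye is bleaching. A modest starting signal leaves little margin. Lower the excitation, take stacks every 5 to 10 minutes with 2 to 3 µm steps, and recover signal by binning or opening the pinhole. If you only need mitosis, start shortly before it is due. Replace Hoechst with a far-red dye if that is what you use, since violet light also damages embryos.

3. The oil is depleting the drop. Hydrophobic dyes can partition out of small volumes. Suspect this if unimaged embryos fade under oil but stay bright in a humidified, oil-free well. Use a larger volume, and equilibrate the dish with dye-containing medium that you replace before adding embryos.

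4. The chromosomes are drifting out of the stack. If refocusing restores the signal, widen the z-range, use focus lock and let the dish settle on the warm stage for 30 minutes.

Compare condensed chromosomes with condensed chromosomes, because chromatin naturally looks fainter after mitosis. Avoid simply adding much more dye, which can disturb segregation, and keep unstained siblings as a developmental control.

If these are zygotes in SPY555-DNA, removing the zona with brief acid Tyrode's before staining can give a much brighter start, letting you use less light. The gain is uncertain, so compare a few with intact siblings, check that they cleave, and reset the exposure.

If the signal remains marginal, inject H2B-mCherry mRNA at about 20 to 50 ng/µl, three to four hours before imaging, or use an H2B reporter line.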